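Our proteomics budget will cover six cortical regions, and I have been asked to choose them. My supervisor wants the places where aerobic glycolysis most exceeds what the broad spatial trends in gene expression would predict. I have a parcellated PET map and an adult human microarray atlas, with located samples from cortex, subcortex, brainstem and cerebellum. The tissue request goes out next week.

I'm ranking residuals, so poorly estimated trends could buy us the wrong tissue. Cortex alone offers weak contrasts, whereas other structures can help anchor brain-wide axes. I'll correct donors across structures together and fit partial least squares of expression against standardized (|x|, y, z) using every sample. Afterward I'll parcel the cortical scores, regress glycolysis on the roughly three cross-validated components, and take the six largest positive residuals. Evidence for the gain is limited, so before ordering I'll bootstrap the R² difference from a cortex-only fit and compare shortlists.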